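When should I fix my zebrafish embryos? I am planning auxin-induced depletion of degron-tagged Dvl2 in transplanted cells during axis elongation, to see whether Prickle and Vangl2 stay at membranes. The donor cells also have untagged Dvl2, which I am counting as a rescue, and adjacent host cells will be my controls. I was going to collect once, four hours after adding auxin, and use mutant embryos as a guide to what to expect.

Fix as soon as tagged Dvl2 clears, then an hour later. In fly wings, Dishevelled cleavage releases Prickle for less than an hour, which nulls never reveal. Trapping releases it despite untagged Dishevelled, and freed Prickle seems to propagate the effect through distal neighbors.

Fish may differ, so stain several partners within grafts and outward on each side, alongside untreated, auxin-only and TIR1-without-target embryos. Count the untagged copy as a rescue only if partners stay put, and use separate control embryos if host cells respond.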